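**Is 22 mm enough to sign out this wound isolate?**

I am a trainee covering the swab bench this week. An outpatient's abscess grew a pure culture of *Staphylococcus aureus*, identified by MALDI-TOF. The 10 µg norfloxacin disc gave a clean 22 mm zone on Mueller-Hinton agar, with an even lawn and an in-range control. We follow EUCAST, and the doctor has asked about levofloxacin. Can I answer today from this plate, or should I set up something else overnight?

**Best answer**

Normal zone sizes differ between staphylococcal species, so the same diameter can be ordinary in one and sharply reduced in another. That matters when a species' usual zone lies far above the shared 17 mm norfloxacin cutoff. *S. pettenkoferi*, for example, generally gives around 36 mm, and its levofloxacin-resistant isolates can still measure 22–25 mm. With that name on your worksheet, you would hold the result and obtain a levofloxacin minimum inhibitory concentration.

Your isolate is *S. aureus*. The screen is well validated in that species, and 22 mm is an unremarkable zone for it. You can answer today, as follows.

1. Match the identification and the plate to the specimen number, as you would before any release.
2. Make sure the test is technically acceptable. You have already described the correct disc and agar, a pure and even lawn, and a satisfactory control. Check that the incubation record also meets your procedure.
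3. Compare the reading with the screening cutoff. Since 22 mm is at least 17 mm, the screen is negative for fluoroquinolone resistance.
4. Report levofloxacin as I, spelled out as "susceptible, increased exposure". This is the expected EUCAST category for a screen-negative staphylococcus, so do not change it to S.
5. Attach your laboratory's standard dosing comment. Some prescribers still read I as "intermediate", whereas it means that treatment is likely to work with the higher exposure regimen.
6. Record the diameter and the fact that levofloxacin was inferred from norfloxacin, then send the report for normal authorisation.

Had the zone been below 17 mm, you would have tested levofloxacin directly, because the doctor wants that drug and resistance can affect norfloxacin alone. For the plate in front of you, there is no need for another overnight test.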